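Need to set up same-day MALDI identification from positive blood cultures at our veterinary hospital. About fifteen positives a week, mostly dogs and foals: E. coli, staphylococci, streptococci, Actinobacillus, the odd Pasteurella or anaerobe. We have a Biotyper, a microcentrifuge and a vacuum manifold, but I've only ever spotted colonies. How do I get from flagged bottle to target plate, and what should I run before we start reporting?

I'd use lysis and centrifugation, which takes about 30 minutes. The Sepsityper kit is the easiest start at fifteen bottles a week, while saponin is a cheaper homemade alternative. You won't need the manifold.

Gram stain and subculture first. In a safety cabinet, mix 1 mL of broth with 200 µL of kit lysis buffer or 5% saponin (allow saponin five minutes). Spin at 13,000 g for two minutes, wash with 1 mL of wash buffer or water, and spin again. Spot the pellet thinly in duplicate, add 1 µL of 70% formic acid, dry, and overlay with 1 µL of HCCA.

If scores are poor, wash the pellet in 75% ethanol, dry it, extract with 10 to 20 µL each of formic acid and acetonitrile, spin, and spot the supernatant. Four to six hour growth on chocolate agar is a good fallback.

Before reporting, compare about 50 positives with colony identification, adding blank bottles and bottles spiked with rarer organisms in dog or horse blood. Usual blood culture cutoffs are 1.8 for species and 1.6 for genus. Aim for at least 95% agreement among accepted identifications, and check your library's Actinobacillus and S. pseudintermedius coverage. Tally failures by species too, since some lysis buffers may destroy certain bacteria along with the blood cells. This may not affect yours, but identify any consistent failures from subculture.

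Use charcoal-free bottles, expect to miss organisms in mixtures, and don't spot suspected Brucella (tiny, slow-growing Gram-negative coccobacilli, especially from dogs).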